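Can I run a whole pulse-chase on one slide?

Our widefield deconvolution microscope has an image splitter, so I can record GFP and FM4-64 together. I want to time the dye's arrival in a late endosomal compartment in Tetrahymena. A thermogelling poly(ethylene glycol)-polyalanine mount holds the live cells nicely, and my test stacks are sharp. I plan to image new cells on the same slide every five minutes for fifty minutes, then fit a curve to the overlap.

On a single slide, chase time and time under the coverslip advance together. That matters because immobilized Tetrahymena increasingly develop apparent multivesicular phagosomes that concentrate FM4-64. Polyethylene oxide is particularly associated with them, but your gel still requires screening, whichever microscope you use.

Keep the labeled culture swimming and mount a fresh aliquot for each time point. Before viewing GFP, step through each cell's red stack. Count phagosome-sized objects containing smaller vesicles, leaving aside normal food vacuoles and posterior endosome clumps. Quantify only cells with few or none, under a rule settled on a practice slide. Drop affected cells altogether, because cropping out the objects may leave other trafficking changes behind.

Otherwise, dye building up in GFP-negative bodies could resemble departure from your compartment, while GFP-positive or autofluorescent bodies could resemble arrival. The size of these effects is uncertain because the descriptions are qualitative. To check yours, compare a fresh mount with an older one at the same chase time, and report the fraction of cells rejected at every point on the curve.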